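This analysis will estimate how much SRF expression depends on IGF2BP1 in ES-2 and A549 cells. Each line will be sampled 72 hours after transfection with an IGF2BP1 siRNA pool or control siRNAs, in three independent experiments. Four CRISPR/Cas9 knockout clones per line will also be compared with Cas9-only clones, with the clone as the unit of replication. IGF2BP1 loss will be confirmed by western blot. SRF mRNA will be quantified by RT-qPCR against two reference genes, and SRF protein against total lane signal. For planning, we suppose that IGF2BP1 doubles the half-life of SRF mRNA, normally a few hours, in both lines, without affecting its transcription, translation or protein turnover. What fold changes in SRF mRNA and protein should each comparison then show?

With transcription unchanged, steady-state mRNA scales with half-life, so removing a twofold stabilisation should halve it. With translation and turnover unchanged, protein follows.

Is 72 hours long enough? If IGF2BP1 takes roughly a day or two to fall, an mRNA lasting a few hours adjusts soon afterwards. SRF protein lags, but even a stable protein is diluted by division about daily, so I expect most of its fall to be complete. Residual IGF2BP1 also matters a little: if stabilisation is proportional to its level, 80 to 90% depletion leaves SRF mRNA at roughly 0.55 to 0.6 of control.

I also wonder about off-target effects, which would need to shift SRF by tens of percent to obscure this. Pooling dilutes each siRNA's unintended effects, several clones limit the influence of chance mutations, and the siRNAs and guides are unlikely to share an unintended target. I see no reason to adjust the prediction.

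In both lines, I expect knockout clones to show about 0.5 times control for SRF mRNA and protein. Knockdown should give roughly 0.5 to 0.6 for mRNA, about one qPCR cycle later than control, and roughly 0.5 to 0.7 for protein, depending on the depth and speed of depletion.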